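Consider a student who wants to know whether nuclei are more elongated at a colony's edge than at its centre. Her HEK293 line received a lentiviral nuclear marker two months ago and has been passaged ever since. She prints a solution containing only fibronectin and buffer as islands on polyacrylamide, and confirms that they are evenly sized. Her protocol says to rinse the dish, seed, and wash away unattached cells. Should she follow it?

The standard practice is to rinse before and after seeding, and its weakness is that moving liquid can carry things from one island to the next. That matters when different lentiviral vectors have been dried onto neighbouring islands. There, limited evidence suggests that rinsing increases cross-contamination, perhaps by dislodging vector or cells that have picked it up. You would seed such an array unrinsed, wait 30 minutes at room temperature, and incubate it in the same medium.

Now look at what this student printed. It was fibronectin and buffer. Her marker entered the cells months ago and is integrated in their genomes. There is no vector on the surface to dislodge, and a cell that drifts to another island joins cells of the same line.

So she should follow her protocol. She rinses away unbound fibronectin, adds the cells, confirms attachment under the microscope, and gently washes off the floaters. Once the colonies have spread, she divides each nucleus's long axis by its short axis and compares edge with centre within each island.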